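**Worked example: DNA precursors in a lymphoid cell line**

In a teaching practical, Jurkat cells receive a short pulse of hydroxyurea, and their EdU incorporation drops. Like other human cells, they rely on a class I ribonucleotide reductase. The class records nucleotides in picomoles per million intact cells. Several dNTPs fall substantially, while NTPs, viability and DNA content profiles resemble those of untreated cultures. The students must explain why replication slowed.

The straightforward explanation is correct: the cells are short of DNA precursors.

A different expectation applies when a treatment hinders replication but leaves ribonucleotide reductase active. Production then outruns use, and dNTPs can collect in the cell. Any apparent decrease in that setting deserves scrutiny, because cell death can reduce raw amounts and expanding NTP pools can reduce ratios.

The deciding fact in this practical is the enzyme class. Hydroxyurea quenches the radical that the human class I reductase requires, so it cuts production directly. The measurements also already describe intact cells and need no further adjustment.

Proceed with the standard analysis. For each dNTP, express the treated value as a percentage of the untreated value, and tabulate it beside the absolute amounts. Several substantial decreases, together with reduced EdU incorporation, support restricted supply as the cause of slowing.

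The four pools need not fall equally, and the literature is mixed on their individual responses. Students should compare replicate cultures before naming the most affected nucleotide.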